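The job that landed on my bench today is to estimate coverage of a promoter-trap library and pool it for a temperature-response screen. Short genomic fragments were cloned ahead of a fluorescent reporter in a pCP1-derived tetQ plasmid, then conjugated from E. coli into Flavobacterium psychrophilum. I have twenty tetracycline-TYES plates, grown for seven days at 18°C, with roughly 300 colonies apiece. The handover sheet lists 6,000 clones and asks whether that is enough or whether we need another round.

Remake the library in a gentamicin vector before estimating coverage: that will be my advice. Week-old tetracycline-TYES plates can bear hundreds of F. psychrophilum colonies without any transfer, so our 6,000 could include almost no clones. In the screen, empty cells would pass for inactive fragments.

I need aac(6′)-aph(2″) substituted for the tetQ coding sequence, driven by the existing signals, and plates containing 10 µg/mL gentamicin. Since this is established for just one strain and medium, I'll try it at small scale beside a plasmid-free donor mating, with cell numbers, plates and incubation matched. Reading daily, I should see transconjugants by day 3 or 4 and nothing on the control.

Next I'll restreak random picks with the parent for comparison and extract their plasmids, because donor DNA could fool PCR from the plate. The clone number for my coverage estimate is colonies × fraction confirmed to carry an insert-bearing plasmid.

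I would keep the existing library only if a matched tetracycline control stayed blank for the full week and sampled colonies yielded plasmid.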